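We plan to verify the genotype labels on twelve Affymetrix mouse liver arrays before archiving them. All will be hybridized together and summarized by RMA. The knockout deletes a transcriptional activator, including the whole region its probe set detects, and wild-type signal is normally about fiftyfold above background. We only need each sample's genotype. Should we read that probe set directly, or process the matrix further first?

A leftover truncated transcript would be the usual concern, but your deletion removes everything the probes recognize.

What gave me pause is that you're comparing normalized samples in which change may run mostly one way. Making such samples look alike overall can probably displace unchanged measurements by amounts that depend on signal strength. RMA output can retain this skew, and it can supply most of a long list of modest, significant changes. Such a list calls for M-versus-A plots, with lowess correction on a rank-invariant gene set if they bend.

To mislead, though, the bend must be comparable to the difference being judged. Yours is between five and six log2 units, and a modest distortion won't make an absent transcript look abundant. Read the probe set directly from the RMA output, call samples at background knockouts, and compare those calls with the labels.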